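A rule drawn around typical specimens rejects real ones that are atypical, and its mistakes pile up in one group. Geneticists tracking cell clones by sequencing may demand that reads closely match a reference genome. One clone's reads can fail together, possibly because its DNA differs locally from the reference. That clone all but vanishes, and its rivals look more abundant.

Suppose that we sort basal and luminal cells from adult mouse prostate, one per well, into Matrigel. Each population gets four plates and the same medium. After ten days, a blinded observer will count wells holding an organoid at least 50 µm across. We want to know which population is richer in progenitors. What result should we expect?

Here too, one threshold judges groups whose members may fail together. Diameter stands in for the sequence match, and a lineage of modest growers for the missing clone. Expect any such lineage to look poorer in progenitors than it is. In mouse mammary cultures, inspection misses about half the productive luminal wells but few basal ones, creating a false frequency difference. In prostate, that is only a suspicion, and its direction needs measuring.

Reads can be reanalysed, but wells need another experiment. Record the organoids without fixing them, then dissociate every well separately, including the apparently empty ones, into a colony assay suited to both prostate lineages. Report the fraction of wells yielding colonies separately from colonies per positive clone. If visibility is misleading you, the empty-looking wells should yield colonies more often in one lineage.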